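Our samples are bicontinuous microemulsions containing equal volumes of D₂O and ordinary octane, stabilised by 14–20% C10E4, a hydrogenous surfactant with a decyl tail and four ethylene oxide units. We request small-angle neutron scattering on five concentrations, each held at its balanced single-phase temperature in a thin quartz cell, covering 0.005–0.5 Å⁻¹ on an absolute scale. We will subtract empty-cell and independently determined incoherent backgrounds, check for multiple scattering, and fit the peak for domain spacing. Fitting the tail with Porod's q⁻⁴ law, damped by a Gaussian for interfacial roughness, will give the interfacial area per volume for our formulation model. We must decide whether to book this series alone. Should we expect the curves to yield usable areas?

Porod's law assumes two uniform media, so how closely does the surfactant match the oil? Scattering length densities, in units of 10⁻⁶ Å⁻², are about 6.4 for D₂O, −0.5 for octane, −0.4 for the tails and 0.6 for dry headgroups. The heads thus form a shoulder of roughly a sixth of the main step, larger when hydrated. Could that distort the area? The total step remains 6.9, and a shoulder several ångströms wide mainly broadens it, which the Gaussian absorbs. Film scattering would matter much more if oil and water were nearly matched, but here their contrast dominates.

Is there enough tail to fit? With a molecular volume near 580 Å³ and an area near 55 Å², this much surfactant gives roughly 0.015 Å⁻¹ of interface. That implies a repeat of a couple of hundred ångströms and a peak near 0.03 Å⁻¹. The asymptotic region should begin around 0.1 Å⁻¹, comfortably inside the requested range.

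Will the hydrogen background bury it? Multiplying the area by 2π times the squared contrast and dividing by q⁴ gives about 4.5 cm⁻¹ at 0.1 Å⁻¹ and 0.3 at 0.2. Roughness of 4 Å halves the latter. Against a background near 0.6 cm⁻¹, a 1% subtraction error then changes the weakest of those points by about 4%. The highest angles will contribute little, but the useful window survives, and multiple scattering is already being checked.

Does it matter that neutrons see the water side of the film? Displacing a surface changes its area through mean curvature, which is near zero at balance, and through a term of order displacement squared over radius squared. Five ångströms against about fifty gives 1%. Surfactant dissolved in octane reduces the amount of interface, but the measurement reports whatever interface exists.

Book the series alone. I expect with good confidence that the curves will give usable areas, probably accurate to around ten percent once absolute calibration is included.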